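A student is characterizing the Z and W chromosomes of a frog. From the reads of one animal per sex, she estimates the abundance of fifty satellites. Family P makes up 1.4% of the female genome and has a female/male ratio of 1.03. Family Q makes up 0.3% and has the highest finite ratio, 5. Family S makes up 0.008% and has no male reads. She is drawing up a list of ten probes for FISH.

**1. How do these numbers arise, and what does that imply for P?**

Sequencing adds together copies from autosomes (A) and sex chromosomes, so the ratio is (A_female + Z + W) / (A_male + 2Z). P could therefore have a W block swamped by autosomal copies, or equal blocks at different positions on Z and W. It remains a candidate.

**2. Does Q's large excess establish that it lies on W?**

No. Two frogs can differ by megabases at an autosomal cluster. She should test Q on several frogs per sex, ideally including those sequenced, and score position and site number as well as brightness.

**3. How should she fill her list?**

At least five places should ignore the ratio. After families sex-linked in relatives or associated with ribosomal DNA, these go to very abundant tandem families like P and moderate ones (roughly 0.1–0.25%). Up to five go to families with ratios of at least 2, below 0.75, or no male reads, most abundant first. S stays eligible because it could be W-exclusive, although evidence for such rare families is thin and only hybridization will tell.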